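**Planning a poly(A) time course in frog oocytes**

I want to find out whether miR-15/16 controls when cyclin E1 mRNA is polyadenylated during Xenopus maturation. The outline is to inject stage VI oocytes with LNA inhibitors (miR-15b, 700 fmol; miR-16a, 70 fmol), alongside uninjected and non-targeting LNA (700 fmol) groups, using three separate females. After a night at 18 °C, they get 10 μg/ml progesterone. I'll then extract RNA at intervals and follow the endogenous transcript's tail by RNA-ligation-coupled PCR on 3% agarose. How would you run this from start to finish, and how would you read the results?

The main interpretive risk is that injected LNA changes maturation or polyadenylation generally. The non-targeting group shares the puncture, chemistry and overnight incubation, so those effects should largely cancel. Co-injected inhibitors total 770 fmol against 700 fmol of control, but a 10% excess would need an unusually steep toxicity response to matter. A sequence-dependent change in maturation speed would not cancel, since miR-15/16 has other targets. Any shift large enough to explain the result should, however, show up in germinal vesicle breakdown (GVBD) or in other transcripts from the same RNA.

To run the experiment, defolliculate healthy stage VI oocytes, let them recover, and divide each female's batch among all groups. Inject equal volumes and incubate overnight at 18 °C. Collect a sample before adding progesterone, then freeze pools of about five to ten oocytes hourly until roughly two hours after GVBD is complete, scoring white spots throughout. Because females differ in maturation speed, compare groups within each female, by both clock time and time relative to 50% GVBD.

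Extract total RNA, ligate a 5′-phosphorylated, 3′-blocked anchor with T4 RNA ligase, and reverse transcribe from its complement. Amplify with a cyclin E1 primer roughly 150–250 nucleotides upstream of the poly(A) site. On 3% agarose, tail extension appears as an upward shift or smear. Confirm it by sequencing or by oligo(dT)/RNase H treatment before ligation, and assay mos and cyclin B1 as early and late references.

Read product length rather than brightness. If miR-15/16 restrains polyadenylation, cyclin E1 tails should lengthen earlier with the inhibitors, while the two controls agree and GVBD and reference tails stay on schedule. That supports selective control of timing, although direct action requires a seed-site mutant UTR test. Extension before progesterone suggests derepression during arrest, and everything shifting together indicates altered maturation. No shift is informative only if inhibition is confirmed.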